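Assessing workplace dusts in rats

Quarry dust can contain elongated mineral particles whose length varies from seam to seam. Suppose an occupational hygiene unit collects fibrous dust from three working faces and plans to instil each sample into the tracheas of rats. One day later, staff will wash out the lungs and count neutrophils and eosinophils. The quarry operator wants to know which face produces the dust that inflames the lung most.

Give each dust and control to two sets of rats, and kill both sets at the same interval. Lavage one set with a volume suited to rats. Fix the unwashed lungs of the other by instilling 10% formalin.

The second set matters because a low cell yield has two possible meanings. The dust may have recruited few granulocytes, or it may have left them in swollen, congested regions that rinse poorly. With long mineral fibres, the shortfall can be enough to put samples in the wrong order.

Cut 4 μm sections from all lobes, stain with haematoxylin and eosin, and have a blinded reader grade infiltrates, early granulomas and interstitial thickening against criteria agreed beforehand. Accept an order that grades and counts both support. A dust with heavy lesions and few recovered cells has probably been undercounted, so leave its position unresolved and present both findings. Only low results on both justify calling a dust mild.

This precaution rests on limited mouse evidence, and trapping remains an unproven explanation. Include a long-fibre reference to see whether both measures detect it in your rats.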